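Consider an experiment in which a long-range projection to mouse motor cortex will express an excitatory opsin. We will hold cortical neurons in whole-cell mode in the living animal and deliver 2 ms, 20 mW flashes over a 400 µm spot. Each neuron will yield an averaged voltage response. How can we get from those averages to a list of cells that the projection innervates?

Anchor response timing to a TTX test in a subset of cells. The reason lies in the two routes an EPSP can take.

For a direct input, latency = axon activation time + one synaptic delay. A relay adds the time for a local neuron to fire, conduct and transmit. Both routes depolarise the cell, so merely counting responses confuses them. Timing can distinguish them, but these terms don't tell you where the boundary lies.

Spike block supplies that boundary. Under this illumination, 1 mM topical TTX leaves early EPSPs standing and removes later ones, which are probably relayed. Measure each baseline latency from flash onset to 10% of peak, apply TTX, confirm the block, and treat survivors as innervated.

Some direct inputs might also fail without spikes, so challenge several silenced responses with TTX plus 100 µM 4-AP. If none revives, omit 4-AP. Otherwise, define survival using both drugs.

The resulting boundary is 5 ms in anterior lateral motor cortex, and other areas need their own. Retain pharmacology wherever the groups overlap. Where they separate, list further cells with earlier onsets as inferred targets, using the same light and no drugs.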